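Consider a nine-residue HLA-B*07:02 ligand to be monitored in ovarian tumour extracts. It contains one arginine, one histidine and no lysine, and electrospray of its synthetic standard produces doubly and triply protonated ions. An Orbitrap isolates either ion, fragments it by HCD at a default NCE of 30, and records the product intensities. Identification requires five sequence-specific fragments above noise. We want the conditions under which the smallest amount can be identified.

At energy E, each fragment's signal is proportional to the amount of peptide times that fragment's yield. Five fragments clear a common noise floor when the fifth strongest does. We therefore maximize its absolute intensity, I5(E), counting only fragments of at least three residues and excluding precursor-derived ions.

Yield rises as precursors break and falls as their products break again. Thus I5 has a peak, which can come before the precursor is exhausted.

Its position likely reflects proton mobility. Let B be the number of Arg, Lys and His residues, here two. At charge z = 2, both protons are held, suggesting NCE 26 to 30. At z = 3, z exceeds B, and a mobile proton promotes cleavage cheaply. Because it can act at many bonds, several fragments become abundant together. Consequently, even I5 can peak in the mid-teens, around half the default and ten units below the 2+ ion. The low twenties may already be too high.

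This argument cannot fix exact values. Measure I5 on your instrument from NCE 4 to 42 in two-unit steps, averaging five randomly ordered scans per setting, and take the maximum for each charge.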